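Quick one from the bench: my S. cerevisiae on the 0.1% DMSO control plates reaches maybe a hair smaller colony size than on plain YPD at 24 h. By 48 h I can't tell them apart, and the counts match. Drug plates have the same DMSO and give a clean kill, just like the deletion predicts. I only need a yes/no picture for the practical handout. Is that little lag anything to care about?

No, that lag is nothing to care about. S. cerevisiae tolerates 0.1% DMSO very well, and a barely visible size difference at 24 hours could just as easily come from plate thickness, dryness or position in the incubator. The matching counts show that the solvent isn't killing cells, and the colonies catch up by 48 hours. Your drug plates contain the same DMSO, so the comparison already accounts for any slight solvent effect, and the clean kill is down to the drug.

You can use the plates you have for the handout:

1. Photograph them at 48 hours, when the controls look alike and growth versus no growth is easiest to see.
2. Put the DMSO control beside the drug plate in the same frame, so they share lighting and exposure. Plain YPD is optional, since DMSO is the proper comparison.
3. Take the lids off and use a matt black background with light from the side, which avoids glare and makes the colonies stand out.
4. Label the strains and drug concentration, and state in the caption that both plates contain 0.1% DMSO, along with the incubation time and temperature.

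If the students will be doing this themselves, have them score at 48 hours too, so that their plates match the picture. When the next class is a week away, move the plates to the fridge at that point and store them sealed and upside down.

Print one test copy in greyscale before running off the batch, because cream colonies on amber agar can lose contrast on a photocopier.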